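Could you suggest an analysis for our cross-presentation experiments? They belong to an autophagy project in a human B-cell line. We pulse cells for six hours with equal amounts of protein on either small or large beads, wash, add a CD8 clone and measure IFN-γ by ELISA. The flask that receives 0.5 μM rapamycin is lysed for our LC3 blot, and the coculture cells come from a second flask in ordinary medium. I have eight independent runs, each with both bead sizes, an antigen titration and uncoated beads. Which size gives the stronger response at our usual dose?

An ordinary paired comparison will answer this.

Rapamycin complicates such assays when the presenting cells have been treated with it. Their ability to elicit IFN-γ can fall despite washing, even with minimal peptide that needs no processing, and even when viability, uptake and surface MHC-I look normal. In that setting you would plan for a decrease and compare the drug's effect on beads with its effect on matched peptide.

Your treated cells all go into the blot. Neither the presenting cells nor the T cells encounter rapamycin, so there is no drug suppression to correct for. Proceed as usual.

1. Check that the readings lie within the ELISA standard curve, and rerun any high samples at a greater dilution.

2. Average the replicate wells within each run, and subtract the background from uncoated beads of the same size. Confirm that responses stand clearly above that background.

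3. Inspect the titrations. If your usual dose lies on the plateau, similar responses could conceal a difference at lower doses, so show the curves as well.

4. At your usual dose, calculate L = ln(IFN-γ with small beads / IFN-γ with large beads) for each run. Pairing allows for daily variation in the clone's responsiveness.

5. Plot the eight values to look for anomalies, then test their mean against zero with a two-sided t test. The 95% confidence interval is the mean ± 2.365 × SD/√8.

6. Exponentiate the mean and its limits to report a fold difference. An interval wholly above one favours small beads, and one wholly below favours large beads. An interval spanning one leaves the ranking unresolved.

Any advantage may include better uptake as well as better processing. Both count towards the overall response you asked about, so you can choose your beads from the data you already have.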